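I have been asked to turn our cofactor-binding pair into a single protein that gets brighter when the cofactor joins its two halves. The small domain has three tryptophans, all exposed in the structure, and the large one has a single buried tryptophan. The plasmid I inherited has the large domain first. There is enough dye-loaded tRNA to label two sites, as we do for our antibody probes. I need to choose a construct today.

My signal will come from relieving tryptophan quenching, which needs contact, so I cannot simply accept the inherited order. I will place one dye at the N-terminus, then a short flexible spacer, then the small domain with its three exposed tryptophans.

The second label is tempting, but a darker baseline helps only if cofactor lifts it. Two dyes might keep quenching each other after binding and shrink my response, so I will leave the linker bare. These rules come from just one other pair, so I will compare the reverse order if there is reagent left.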